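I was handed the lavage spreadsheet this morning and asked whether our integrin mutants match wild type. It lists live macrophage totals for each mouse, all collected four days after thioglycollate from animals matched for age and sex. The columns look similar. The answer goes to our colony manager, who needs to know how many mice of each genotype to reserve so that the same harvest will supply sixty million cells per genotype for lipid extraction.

With an integrin mutant, I do wonder about motility. A day-4 total can look ordinary even when cells move badly, possibly because reduced entry is offset by reduced exit. If anyone meant to conclude that migration was normal, I would want a four-hour LPS-versus-PBS exit experiment and transwells.

But these numbers are being used to plan a harvest. What matters is how many cells come out of a mouse on day 4, and that is exactly what was measured. Whatever rates produced the total, the same number of cells ends up in the tube. The ordinary counts will do.

I will plot the individual yields, check the records for leaky or bloody lavages, and compare log counts to get a mutant-to-control ratio with a confidence interval. For each genotype, I will then divide sixty million by a cautious estimate of yield per mouse, allowing for purification losses. I will round up and add a spare animal. My reply will give those two mouse numbers and describe the comparison as day-4 macrophage yield.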